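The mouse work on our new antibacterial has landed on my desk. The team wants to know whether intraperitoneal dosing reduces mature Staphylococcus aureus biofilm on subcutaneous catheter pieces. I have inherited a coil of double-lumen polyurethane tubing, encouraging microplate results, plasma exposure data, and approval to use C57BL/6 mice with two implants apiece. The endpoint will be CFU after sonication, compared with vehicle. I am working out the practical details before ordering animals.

How will the compound get to bacteria inside the tubing? No blood passes through these implants, and host tissue and immune cells will clog both bores. If I simply chop the coil into little tubes, the interior may see very little drug despite good plasma levels. I would shake those survivors loose at the end and might reject a useful compound.

The essential thing, then, is to open the tubing lengthwise before inoculating it and to lay its inner face down on the tissue.

I will make uniform 8 mm pieces and check under magnification that the blade has laid both channels open. They will sit in serum overnight, then in about 10⁶ cells/mL at 37°C for 90 minutes. After rinsing, I will plate leftovers to see whether attachment is even.

In surgery, I will ease each piece into its tunnel with the grooves downward and take a last look for flipping or overlap before closing. Vehicle animals get exactly the same placement.

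I need an untreated time course to locate the plateau, when dosing should start. I will pencil in day three, remembering that this figure applies to dexamethasone-treated mice and mine may differ.

Next comes a small pilot of vehicle against intraperitoneal vancomycin, 55 mg/kg twice daily for five days. There is little firm evidence on how much opening improves the response, so I will include unsplit pieces under both treatments. Should vancomycin fail, I will look into drug access before calling the biofilm tolerant.

The main experiment needs pretreatment, vehicle, and compound groups, repeated on different dates. At explantation I will write down which way each piece faces and whether tissue has filled it. Each mouse contributes the mean of its two log10 counts, and my effect is the vehicle average minus the compound average. Only a drop below pretreatment counts will justify claiming killing. My report will also say that clearing a closed device remains untested.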